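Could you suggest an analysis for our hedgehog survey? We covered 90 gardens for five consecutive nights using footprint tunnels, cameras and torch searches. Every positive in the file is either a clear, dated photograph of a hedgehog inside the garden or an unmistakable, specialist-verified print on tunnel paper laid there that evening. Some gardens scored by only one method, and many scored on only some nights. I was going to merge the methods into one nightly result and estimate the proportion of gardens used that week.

Combining evidence causes trouble when old sign can pass for fresh, or when an animal outside the plot can be recorded as inside. Each sign then needs its own false detection rate. Your photographs and newly laid papers establish species, place and night for every positive, so go ahead and merge them.

Score each night 1 if any method succeeded, and fit the ordinary occupancy model, z ~ Bernoulli(ψ) and y ~ Bernoulli(z·p). Nightly detection probability p accounts for missed hedgehogs. Check the fit and report ψ, with its interval, as the proportion of gardens used.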